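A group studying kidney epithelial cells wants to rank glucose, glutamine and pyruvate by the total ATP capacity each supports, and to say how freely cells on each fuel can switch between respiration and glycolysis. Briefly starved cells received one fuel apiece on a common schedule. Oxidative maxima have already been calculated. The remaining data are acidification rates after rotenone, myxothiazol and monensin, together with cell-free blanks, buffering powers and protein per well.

Both answers inherit any error in the glycolytic maximum, so begin with what the sensor records:

Proton production = (acidification − blank)/buffering power.

Those protons comprise glycolytic acid, respiratory acid and any unexplained signal. Full inhibition makes the respiratory term zero. Converting at one ATP per proton and dividing by protein therefore gives:

Apparent capacity = true glycolytic capacity + background.

Call this G for glucose. Without sugar, the true term should be near zero, so the result, B, estimates the background. Limited evidence puts it near a sixth of G, so calculate and report B/G for these cells.

Now add each fuel's oxidative maximum, O. The usual arithmetic gives sugar-free cells a total of O + B, of which B may be around a quarter. It also credits them with a second ATP pathway that they may not have.

Hence compute totals twice within each experiment: O + G and O + G − B for glucose, and O + B and O for the others. Recalculate flexibility likewise. Subtraction assumes an equal background in glucose, which is unvalidated, so keep only rankings and switching claims that hold both ways.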